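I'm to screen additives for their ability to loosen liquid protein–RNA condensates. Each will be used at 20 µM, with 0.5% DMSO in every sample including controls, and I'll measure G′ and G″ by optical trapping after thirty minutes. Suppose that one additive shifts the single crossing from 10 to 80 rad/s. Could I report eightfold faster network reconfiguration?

The solvent is matched, so it wouldn't explain the shift.

However, I'd be setting a possible contribution to zero untested, and anything real that I exclude lands in what I estimate. Livestock analysts do this when they allow genomic predictions no residual noise. Such noise, probably from faulty pedigrees and genotypes, should then lower their apparent accuracy.

My excluded term is fast conformational relaxation. If the additive lifts that mode's viscosity past about a quarter of the slow mode's, the crossing can swing towards the fast mode with the network time unchanged. I'd be announcing a false hit.

So the shift alone won't support the claim. I'll fit both moduli together to two Maxwell components for treated and control samples, checking whether one suffices and that the slower time's inverse lies within my sweep. I'll record the viscosity ratios, and call a hit only if the slower time falls by more than its bootstrap uncertainty.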